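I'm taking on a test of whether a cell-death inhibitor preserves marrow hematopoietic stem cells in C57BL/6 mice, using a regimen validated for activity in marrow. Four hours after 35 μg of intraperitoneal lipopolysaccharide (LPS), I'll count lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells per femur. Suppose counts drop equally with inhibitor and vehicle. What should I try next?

The natural suspicion is underdosing, but this regimen is already known to work in marrow. I notice instead that I'm equating survival with continued display of a label. Stressed cells can lose a label while remaining present, which corrupts any tally built on it. Cultures infected with a fluorescent reporter virus show this when dying cells go dark and are scored as uninfected, though still attached.

My label is CD201. If living stem cells lose it, I'll see deaths that never occurred and blame the inhibitor for failing to prevent them.

LPS does suppress CD201 by four hours, and the available evidence says conventional counts stay constant at this dose. So I'll next count live, single, lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells against beads in every group, including saline controls. CD201 will become a separate readout, with a fluorescence-minus-one boundary. If totals match while cells shift into the negative subset, there was no depletion to rescue.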